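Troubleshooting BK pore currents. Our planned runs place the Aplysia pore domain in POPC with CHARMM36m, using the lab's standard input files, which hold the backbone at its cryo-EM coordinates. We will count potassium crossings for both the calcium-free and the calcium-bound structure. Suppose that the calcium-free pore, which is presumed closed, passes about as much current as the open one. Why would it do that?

The restraints produce that current. They prevent the inner helices from edging together and turning hydrophobic side chains inward. In simulation, this motion expels most cavity water and leaves about a tenth of the current. Whether real BK channels close this way is unsettled, since the force field or missing sensor domains could drive the compaction.

1. Add dummy atoms that weakly repel only lipid tail carbons from the cavity, and keep them throughout. Invading lipids can confuse the comparison, although excluding them hides any part they play in gating.
2. End backbone restraints at 50 ns, because their job is to let the surroundings settle.
3. Continue for 200 ns at zero voltage so that the helices can relax. Accept about 0.2 nm RMSD.
4. Record current and cavity water in ten unrestrained replicas of at least 0.5 µs, using 300 mV and 1 M potassium to encourage crossings.
5. Process the open structure identically, because even a barely conducting cavity retains water. The open pore keeps conducting after release, so assign the state against that reference.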